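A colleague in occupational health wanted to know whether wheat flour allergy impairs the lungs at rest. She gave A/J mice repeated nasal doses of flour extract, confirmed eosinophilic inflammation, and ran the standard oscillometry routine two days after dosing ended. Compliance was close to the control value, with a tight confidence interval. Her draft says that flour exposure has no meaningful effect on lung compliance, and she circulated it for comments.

Oscillometry values arise from small movements of air into a lung held at a set pressure, usually just after recruitment inflations. Different lungs may hold different volumes at that pressure, and recruitment may mask abnormalities. In dust mite allergy, a loss of a few percent under these conditions can coexist with a loss of roughly one third on a full-range curve from degassed lungs. Her tight interval therefore applies only to oscillometric compliance and puts no bound on the full-range value.

The draft should read, “Small-amplitude measurements detected no difference, but a substantial full-range deficit has not been excluded.” Adding a loop from 3 to 40 cmH₂O would not settle the matter, because that also misses most of the loss. Emptying the lungs first appears to be what counts.

To answer her question, she needs fresh animals, tested within three days of their last dose.

1. Complete all ordinary mechanics before degassing, which is a terminal procedure.
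2. Confirm deep anesthesia and supply pure oxygen for approximately five minutes. Occlude the tracheal cannula for about as long again while the blood takes up the oxygen.
3. Drive pressure slowly up to 40 cmH₂O. The volume that enters is total lung capacity.
4. Bring pressure down to −10 cmH₂O. The volume withdrawn is vital capacity, and what stays behind is residual volume.
5. Divide volume change by pressure change across the straight deflation region, conventionally 3–7 cmH₂O. Use identical limits in both groups and treat this as the primary result.
6. Express deflation volume at 10 cmH₂O as a percentage of total lung capacity.
7. Inspect the traces for leaks and incomplete gas absorption before comparing groups.

Flour may not act like mite extract, and support for this approach is limited to female BALB/c mice from one laboratory. She should start with a small pilot. If compliance does fall, fluid in the airspaces could explain it, so she would need separate evidence to claim stiffer tissue.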